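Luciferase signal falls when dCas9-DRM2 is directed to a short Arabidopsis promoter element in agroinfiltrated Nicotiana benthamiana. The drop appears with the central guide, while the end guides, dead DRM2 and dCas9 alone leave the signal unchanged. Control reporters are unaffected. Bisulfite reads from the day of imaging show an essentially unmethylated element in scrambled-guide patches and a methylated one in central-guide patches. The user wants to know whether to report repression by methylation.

Rejecting this result because only one guide worked, or because no demethylase was used, would throw away a valid test. A methyltransferase assay can mislead when the leaf has already methylated the reporter. There is then little to add, and targeted TET1 is needed to reveal a dependence. Here the scrambled-guide reads show that the element stayed unmethylated, so DRM2 had room to act, and the central-guide reads show that it did.

Proceed with the ordinary analysis. Within each leaf, divide the central-guide signal by the scrambled-guide signal for active DRM2. Divide that value by the matching ratio for dead DRM2, and test the logarithm against zero with plants as replicates. If the final ratio is reliably below one, report that methylation represses the element in this assay.

The unchanged inactive controls argue against obstruction by bound dCas9. Report the end guides separately, since editing appears to be local and averaging them in would dilute the effect. This conclusion needs neither a demethylation experiment nor a change of host.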